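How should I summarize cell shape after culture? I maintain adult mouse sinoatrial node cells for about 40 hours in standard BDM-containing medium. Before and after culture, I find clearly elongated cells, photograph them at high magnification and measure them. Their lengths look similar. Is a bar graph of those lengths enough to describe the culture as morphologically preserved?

That graph could label a deteriorating culture as preserved. By choosing elongated cells, you selected for the very outcome you wanted to measure. A handful remain convincing in 10 mM BDM, while the population typically shortens and rounds much as it would in plain medium.

Repeat the imaging with wide fields at random positions, at 0 and 40 hours. Count everything, including round cells, and report spindles as a percentage of that total. Add the number of cells per field to expose losses from the surface. Give midline lengths too, making clear whether round cells contributed.

For better preservation, switch to 20 µM (S)-nitro-blebbistatin, which sustains both length and spindle share. About 6.5 µM blebbistatin also sustains length, although the share slips a little.

Experience varies among labs, so test this yourself by sharing each of roughly three isolations among these drugs, BDM and no additive. Use the observed decline and scatter to plan the full experiment, and plot both measures from zero.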